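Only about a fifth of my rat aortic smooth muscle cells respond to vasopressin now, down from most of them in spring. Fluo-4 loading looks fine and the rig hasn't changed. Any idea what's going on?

My best bet is that the cells have drifted with passage. Rat aortic smooth muscle cells can lose V1a receptor responses in culture while looking healthy and loading normally. Next would be degraded vasopressin, especially if you're still using the spring stock, followed by a change in serum lot, confluence or starvation time.

The quickest check is to compare old and freshly prepared vasopressin at 100 nM on separate coverslips, since the response desensitizes. Follow with 100 µM ATP, then ionomycin. If fresh peptide restores the response, freeze single-use aliquots in low-binding tubes and dilute on the day with 0.1% BSA to limit sticking.

If both stocks fail but ATP works, receptor loss is likely. Thaw an early vial, ideally below passage eight, and compare it with your current cells near confluence after 24 to 48 hours in 0.5% serum. If those also respond poorly, try the spring serum lot or make a fresh isolation.

If ATP is weak too, try 1 µM thapsigargin in calcium-free buffer on another coverslip to see whether the stores are filled, remake your recording buffer, and test for mycoplasma. Once the response is back, bank plenty of early vials and set a passage limit.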